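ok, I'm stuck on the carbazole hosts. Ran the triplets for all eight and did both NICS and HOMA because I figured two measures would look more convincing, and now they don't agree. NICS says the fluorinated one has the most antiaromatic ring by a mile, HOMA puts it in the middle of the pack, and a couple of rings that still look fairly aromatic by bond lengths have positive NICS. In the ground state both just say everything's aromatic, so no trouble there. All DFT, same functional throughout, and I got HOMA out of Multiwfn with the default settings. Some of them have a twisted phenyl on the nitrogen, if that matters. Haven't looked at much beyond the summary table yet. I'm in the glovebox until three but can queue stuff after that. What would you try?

I'd suspect NICS is picking up neighbouring rings' currents, which can make fairly aromatic rings read positive. HOMA also responds weakly to triplet antiaromaticity, and its defaults are ground-state parameters. After three:

1. Plot spin densities, check S² is near 2, and test wavefunction stability. If the fluorinated triplet differs in character, reoptimise from another host's triplet geometry and orbitals, then compare energies.
2. Queue TDA triplets. A nearby T2 can inflate NICS, making that outlier's size unreliable.
3. Run NICS(1.7)zz scans across each carbazole, with z normal to its plane, plus ACID or GIMIC plots to separate local and perimeter currents. The twisted phenyl mainly affects nearby probes.
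4. If you used B3LYP, repeat the mildly positive cases with UHF, which usually reads lower. B3LYP overstates triplet antiaromaticity in small acenes, possibly carbazoles too, so don't call a ring antiaromatic if its sign flips.

If NICS and HOMA still disagree, compare singlet-to-triplet changes in Multiwfn's multicentre index, and report the magnetic and geometric trends separately.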